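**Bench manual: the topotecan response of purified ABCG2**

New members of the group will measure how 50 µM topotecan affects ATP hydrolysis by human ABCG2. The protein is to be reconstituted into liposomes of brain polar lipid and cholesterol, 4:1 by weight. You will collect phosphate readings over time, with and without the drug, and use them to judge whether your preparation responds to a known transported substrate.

Expect stimulation. Topotecan at this concentration does lower ABCG2 activity in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate, where it could be mistaken for a pure inhibitor. Your protein will be in cholesterol-containing liposomes, however, and there the drug raises the rate. The familiar reading therefore applies. The conditions below work, although others may serve equally well.

1. Reconstitute the transporter in the 4:1 lipid mixture at 100:1 lipid to protein by weight. Keep to this composition, since it is the one for which the expected response is known.
2. Split the preparation into two sets of tubes. Add 50 µM topotecan to one and the same amount of solvent to the other. Using a single preparation keeps differences in protein recovery out of the comparison.
3. Prepare matching blanks without protein, because ATP stocks contain some free phosphate and release a little more during incubation.
4. Bring the tubes to 37 °C and start the reactions with 2 mM ATP in the presence of 10 mM MgCl₂. Treat both sets identically, as hydrolysis is sensitive to temperature.
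5. Take several timed samples, subtract the blanks and fit the linear region. This gives initial rates before ATP depletion becomes important.
6. Divide the topotecan rate by the rate of the same liposomes without drug. This choice of control matters most. Do not borrow a baseline from someone's nanodiscs, whose much higher basal activity could hide a real increase.
7. Compare replicates to see whether the ratio is clearly above one. If it is not, check the drug stock, the protein and the reconstitution, since this system should be stimulated.

When the increase is reproducible, record it as substrate stimulation and accept the preparation as responsive. Topotecan's transport is already known, so proceed to your ATPase experiments without adding an uptake assay.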